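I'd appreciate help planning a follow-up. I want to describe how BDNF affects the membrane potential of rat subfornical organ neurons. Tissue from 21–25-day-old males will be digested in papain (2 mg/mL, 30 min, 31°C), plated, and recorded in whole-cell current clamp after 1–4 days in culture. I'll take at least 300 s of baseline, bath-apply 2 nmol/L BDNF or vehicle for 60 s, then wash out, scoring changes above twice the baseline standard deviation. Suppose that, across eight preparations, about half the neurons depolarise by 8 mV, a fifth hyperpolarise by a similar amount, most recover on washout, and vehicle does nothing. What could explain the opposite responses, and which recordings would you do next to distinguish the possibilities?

Consider what one of these neurons goes through. It loses its processes and some surface protein in papain, then has at least a day to reseal and replace receptors. Could that history create the responses? Culture can shift receptor and channel levels, and so the proportions responding, but it would have to install new signalling to invent both effects. That seems unlikely after a mild digestion and short culture, and isolation helps you by largely removing synaptic explanations. Similar responses on days 1 and 4 would be reassuring.

After break-in, the neuron spends five minutes or more exchanging its contents with your pipette before meeting BDNF. Dialysis could weaken signalling or cause drift, but drift would need to reach 8 mV, coincide with application, reverse on washout and spare vehicle recordings. Your results would argue strongly against that.

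The likeliest explanation is therefore that BDNF acts directly on different neuronal subpopulations, with TrkB coupled to different channels. Depolarisation could reflect opening of cation channels or closure of potassium channels, and hyperpolarisation could reflect potassium channel opening. The alternatives are different receptors (TrkB versus p75), or one conductance whose reversal potential lies between the cells' resting potentials.

I would first plot response against baseline potential, then apply BDNF at two holding potentials in the same cell, after confirming that responses repeat. A sign that flips at a common voltage favours one conductance, whereas opposite responses at matched voltage favour distinct mechanisms. Next, run slow voltage-clamp ramps in TTX before, during and after BDNF. A difference current reversing near the potassium equilibrium potential indicates potassium channels, with the slope showing opening or closure, while reversal at roughly −40 to 0 mV suggests cation channels. Confirm by ion substitution, including chloride if the reversal points there. Finally, test both response types with ANA-12 for TrkB, and use a p75-blocking antibody on any response that survives.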